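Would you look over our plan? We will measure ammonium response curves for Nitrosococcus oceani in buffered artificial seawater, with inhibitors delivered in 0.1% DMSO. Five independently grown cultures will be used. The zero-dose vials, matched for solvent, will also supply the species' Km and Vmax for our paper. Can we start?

Replication is the usual objection, but five independent cultures is reasonable. What stops me is that even your zero dose contains an added chemical. A carrier that acts like the treatment shifts the starting point and leaves less effect to detect. In infected mice, drug solvents can curb bacteria and inflammation themselves, making the drug seem less useful.

Your zero-dose cells could likewise be partly inhibited, so you would publish low constants and understate the full drop from normal.

DMSO at 0.1% can reduce both constants by about 10% to a third without touching growth, seemingly more in Nitrosospira multiformis than Nitrosomonas europaea. The cause is unknown, results vary among labs, and I can only suspect it in your organism. Before starting, add a seawater-only curve for each culture, run to saturation. Publish those constants, and report paired DMSO-to-seawater ratios for both, with 95% intervals.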